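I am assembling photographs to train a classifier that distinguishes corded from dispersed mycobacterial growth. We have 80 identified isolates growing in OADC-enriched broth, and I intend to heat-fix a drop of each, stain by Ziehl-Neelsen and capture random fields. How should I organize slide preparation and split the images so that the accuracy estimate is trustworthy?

Secure the smears first, or your classifier will learn from whatever survives rinsing. Heat leaves broth smears poorly attached, whereas subsequent UV-C makes their albumin an effective glue. Air-dry, heat at 65°C for 2 hours, then expose the uncovered smears in a crosslinker for 10 minutes at about 3.5 mW/cm². A closed cabinet's germicidal lamp needs at least 4 hours. Check cell numbers and color against paper-shielded duplicates, and photograph uninoculated medium to represent the redder background. Finally, split training and test images by isolate.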